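In cultured Senegalese sole, milt collected into a dry syringe and diluted a few minutes later has lower motility than milt drawn straight into extender. Fewer of the dry-collected samples retain any motile sperm after 6 or 24 hours of refrigeration.

Put the extender in the syringe first. Anaesthetize the male with 60 mg/l MS-222 and preload a 1 ml syringe with 200 µl of modified Leibovitz medium. Gently massage the testes, press along the sperm ducts towards the pore, and draw 50 µl of milt directly into the medium, giving a 1:4 ratio. Keep it over ice or at 4°C. Expect roughly a third of the sperm to be motile in samples that show any motility. Motility still falls within 6 hours, so use the milt promptly, with 30 minutes from stripping as a starting target.

Urine is almost impossible to avoid in sole. A workable way to handle it is to collect it along with the milt and then screen by motility. Activate 1 µl of sample with 19 µl of seawater and reject samples with little or no movement. Strip spare males, because some will give too little usable milt.

Marine fish sperm typically stay immotile until a rise in osmolality activates them, and then swim only briefly. Extenders dilute and buffer contaminants while keeping sperm inactive. A likely explanation for the benefit of preloading is that it shortens exposure to undiluted urine, which may activate sperm prematurely by changing osmolality and pH. Dry handling or traces of seawater could be responsible instead, so do not assume that urine-free milt can safely wait. The advice to preload holds whichever cause is right.

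The benefit is established for cultured sole without hormone treatment, using modified Leibovitz at 1:4 and storage at 4°C for up to 24 hours. It concerns motility and storage life, and any gain in fertilization is untested. For fresh use, screened milt diluted just after collection still fertilizes well. With other species or extenders, wild or hormone-treated males, or cryopreservation, treat preloading as a reasonable starting point whose benefit is unknown.

If your system differs or results disappoint, collect both ways from several males in alternating order and compare motility at 0 and 6 hours, counting the zeros. A tie means either method will do, while poor results from both call for checking the extender and the males.

By default, preload the syringe and draw sole milt, urine included, straight into the extender.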